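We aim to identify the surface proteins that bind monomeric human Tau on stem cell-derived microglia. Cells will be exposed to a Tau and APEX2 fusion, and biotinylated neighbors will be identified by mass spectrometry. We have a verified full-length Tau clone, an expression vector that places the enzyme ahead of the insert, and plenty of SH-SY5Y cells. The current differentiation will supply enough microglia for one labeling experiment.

**Construct choice.** The default probe will carry APEX2 after Tau's last residue, which requires recloning. Our existing vector would leave the basic repeats untouched, yet could yield a protein that does not bind cells. The resulting empty hit list would wrongly suggest that microglia lack a receptor. Obstruction of an N-terminal binding region is the likely, though unproven, cause, and its generality across cell types is unknown.

**Decision before using microglia.**

1. Purify both orientations and unfused APEX2.
2. Apply each to SH-SY5Y cells at 50, 100, 200 and 400 nM in serum-free medium for 30 minutes at 4 °C.
3. Wash cold and immunoblot the lysates beside the inputs.
4. Subtract the unfused enzyme's signal from each fusion's signal at every dose.
5. Advance the orientation whose difference climbs. One flat curve suggests tag interference, while two require a test of untagged Tau.

**Discovery and confirmation.** We will label with biotin-phenol and peroxide and select proteins enriched over unfused APEX2. Candidates must pass co-immunoprecipitation with enzyme-free Tau, ectodomain binding, and an uptake test after knockdown.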